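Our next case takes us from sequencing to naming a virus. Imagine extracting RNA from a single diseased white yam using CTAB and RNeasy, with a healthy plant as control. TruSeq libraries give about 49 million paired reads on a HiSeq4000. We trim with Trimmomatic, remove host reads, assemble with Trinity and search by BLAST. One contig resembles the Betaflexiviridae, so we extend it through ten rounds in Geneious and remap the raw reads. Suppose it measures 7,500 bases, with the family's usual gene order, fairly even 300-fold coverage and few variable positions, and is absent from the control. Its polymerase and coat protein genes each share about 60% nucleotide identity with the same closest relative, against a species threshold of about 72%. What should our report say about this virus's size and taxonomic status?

The main thing to consider is whether ten rounds of extension could have stitched together a sequence that does not exist in the plant. A false join would usually leave a coverage break, inconsistent read pairs or disrupted genes. You have fairly even 300-fold coverage, few variable positions and the expected gene order, and both diagnostic genes point to the same relative at similar distances. A chimera is therefore unlikely, and ordinary assembly errors could not explain a 12-point gap below the species threshold.

The ends are less certain, because short-read assemblies often miss terminal bases. That would change the length slightly without affecting the classification.

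Your report should describe a coding-complete or near-complete genome of about 7,500 nucleotides from a putative new species in the Betaflexiviridae, citing roughly 60% nucleotide identity in both polymerase and coat protein genes against the threshold of about 72%. You can propose a name, with genus placement based on phylogeny and formal recognition left to the ICTV. Terminal RACE would establish the exact length. Say that the virus was found in a diseased white yam, since this comparison does not establish that it caused the disease.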